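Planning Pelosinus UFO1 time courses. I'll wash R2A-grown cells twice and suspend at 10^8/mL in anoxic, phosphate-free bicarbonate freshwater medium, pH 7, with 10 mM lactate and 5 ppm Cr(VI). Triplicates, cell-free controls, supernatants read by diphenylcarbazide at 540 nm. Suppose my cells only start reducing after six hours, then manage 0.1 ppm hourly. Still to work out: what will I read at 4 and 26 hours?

I should read about 5 ppm Cr(VI) at 4 hours and about 3 ppm at 26 hours, with cell-free controls staying near 5 ppm.

The 4-hour sample falls within the lag. By 26 hours, the cells will have been reducing for 20 hours at 0.1 ppm per hour, removing 2 ppm. Diphenylcarbazide detects Cr(VI) and not the Cr(III) product, so blank-corrected absorbance should fall to about 60% of its starting value.

Could chromate sticking to cells lower these readings? At pH 7, both chromate and the cell surfaces are negatively charged, so binding is weak, and bicarbonate far outnumbers chromate at any positive sites. There is also little biomass, roughly 0.03–0.1 g dry weight per litre. Even allowing 1 mg of bound chromium per gram, I would lose only about 0.1 ppm at most. That is too little to change either prediction, so the 2 ppm drop can be credited to reduction.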